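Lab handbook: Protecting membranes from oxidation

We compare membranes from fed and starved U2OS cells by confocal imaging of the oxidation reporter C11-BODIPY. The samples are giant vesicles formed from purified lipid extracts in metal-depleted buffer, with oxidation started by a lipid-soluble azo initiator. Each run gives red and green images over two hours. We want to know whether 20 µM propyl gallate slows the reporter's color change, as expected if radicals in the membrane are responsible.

Propyl gallate can mislead when living cells release superoxide and respond to H₂O₂. It probably converts the first into the second, which would explain why it increases filopodia in starved U2OS cells. That situation calls for catalase and added H₂O₂. These samples, however, are purified lipids. They have no oxidases or signaling machinery, and the initiator drives a lipid radical chain that propyl gallate can interrupt. Run the ordinary antioxidant comparison.

1. Divide each vesicle preparation into treated and vehicle portions. Lipid composition affects oxidation, so comparisons belong within a batch.
2. Add 20 µM propyl gallate to one portion and equal ethanol to the other. Do this before initiation, because a radical scavenger cannot undo earlier oxidation.
3. Reserve some of each portion without initiator. These blanks reveal oxidation caused by handling and illumination.
4. Start the remaining samples with equal initiator at the same temperature, since temperature sets the rate of radical production.
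5. Image at fixed intervals with identical, low laser power. Calculate green / (green + red) after background subtraction, so that differences in dye loading matter less.
6. Fit the early slope of each curve and subtract the slope of its blank. Use early times because the antioxidant is gradually consumed and the reporter eventually saturates.
7. Calculate protection as 1 − (treated slope / vehicle slope). Repeat with independent extracts, because vesicles from one preparation are not independent replicates.

Read a lower slope as protection against radical oxidation of the membrane. If the slope is unchanged and the vehicle sample oxidized properly, report no detectable protection at this dose.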